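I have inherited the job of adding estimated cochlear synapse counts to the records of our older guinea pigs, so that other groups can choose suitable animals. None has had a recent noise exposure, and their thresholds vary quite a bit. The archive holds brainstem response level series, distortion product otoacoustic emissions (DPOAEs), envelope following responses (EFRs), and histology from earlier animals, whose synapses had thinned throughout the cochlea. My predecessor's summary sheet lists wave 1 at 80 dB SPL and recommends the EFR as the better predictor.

What catches my eye is that the sheet has only one wave 1 column, at 80 dB SPL. Presumably that was meant to keep outer hair cell damage out of the estimate. But in mice with this sort of general thinning, 60 dB predicts synapses better despite mixed thresholds, and roughly ties the best EFR. The recommendation I inherited could therefore be a product of the level chosen. I cannot assume that guinea pigs behave like mice, so I will let the archive decide.

First I will reopen the raw traces and see whether the worst ears have a measurable wave 1 at 60 dB. If it is marginal, new sessions will get more averages before I consider a louder tone.

Then I will extract amplitudes at 60, 70, and 80 dB as three separate candidates. I do not expect a growth slope to help with loss this broad.

For each candidate I will fit synapses per inner hair cell = b0 + b1 × amplitude + b2 × DPOAE threshold, all at matching frequencies. The last term will probably matter little for wave 1. It does help EFRs, so the competing EFR model must have it to get a fair hearing.

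I will score everything by root-mean-square error under repeated ten-fold cross-validation. Both ears of an animal stay together, and level selection happens within each training fold. Anything that fails to beat an intercept alone and DPOAEs alone is out. Afterward I will look for patterns in the residuals by threshold, frequency, and any old exposure.

If the softer tone catches up with the EFR, one short recording per frequency will serve. I will note in the records that the estimates do not cover fresh noise lesions, and that accurate prediction does not prove a synapse-specific signal, since hair cells and synapses decline together.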